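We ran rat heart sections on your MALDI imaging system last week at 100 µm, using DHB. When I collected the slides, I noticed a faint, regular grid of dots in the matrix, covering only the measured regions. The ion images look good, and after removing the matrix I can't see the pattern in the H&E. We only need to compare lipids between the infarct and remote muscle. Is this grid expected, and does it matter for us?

Yes, the grid is expected, and it doesn't affect your comparison. Each dot is where the laser removed matrix to collect one spectrum. At 100 µm spacing, the ablated spot is usually smaller than the step, leaving untouched DHB between positions. The laser mainly consumes matrix, so a clean H&E is normal too.

You can go straight on to the analysis:

- Register the H&E to the ion images and draw infarct and remote regions from the histology. Keep the border zone separate, and exclude folds, tears and blood in the chambers.
- Average the spectra within each region and compare them as pairs within each rat, since the animal is your replicate. Correct for the number of peaks tested.
- Check your main findings with and without total ion current normalisation, because infarcted and healthy muscle can differ considerably in overall signal.
- In positive mode, compare the protonated, sodium and potassium forms of each lipid. Infarcts tend to gain sodium and lose potassium, which can mimic a change in lipid abundance.

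On future runs, photograph or scan the slide before removing the matrix, as the dots show exactly where each spectrum came from and make alignment easier. If you want to confirm lipid identities by MS/MS, an adjacent section will give you the best signal.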